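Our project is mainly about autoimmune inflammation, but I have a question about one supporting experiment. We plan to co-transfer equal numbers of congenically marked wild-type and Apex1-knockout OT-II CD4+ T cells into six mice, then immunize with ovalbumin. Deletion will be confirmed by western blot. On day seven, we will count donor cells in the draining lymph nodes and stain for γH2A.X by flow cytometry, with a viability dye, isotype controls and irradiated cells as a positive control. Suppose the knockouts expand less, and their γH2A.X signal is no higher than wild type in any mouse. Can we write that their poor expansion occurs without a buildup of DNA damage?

I first need to ask whether the negative result would be technically believable. Co-transfer puts both genotypes in the same host and staining tube, the western confirms deletion, and irradiated cells show that the stain works. Six mice cannot exclude a tiny difference, but consistent paired results would argue against a large increase in γH2A.X among the cells recovered.

The harder issue is whether γH2A.X would report the damage I expect from this knockout. It marks kinase signaling at double-strand breaks and stressed replication forks. APE1 is the main enzyme that cuts the DNA backbone at abasic sites during base excision repair, so the most direct consequence of losing it should be a buildup of uncut abasic sites. Those are DNA damage, but they need not trigger H2A.X phosphorylation. The irradiated control demonstrates that I can detect breaks, and says nothing about sensitivity to missing bases.

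Could I argue that rapidly dividing T cells would convert enough abasic sites into stalled forks and breaks to reveal them? Some conversion is likely, but these lesions can also be shielded or bypassed, and cells that stop dividing have fewer forks to stall. Since S phase itself raises γH2A.X, more actively cycling wild-type cells could also set a higher baseline, although whether they actually exceed Apex1 knockouts differs between labs. Moreover, badly damaged knockouts may have died before day seven or be excluded by the viability gate. I could therefore get exactly this result even if DNA damage caused the poor expansion.

The proposed sentence runs a real risk of being false, because the assay can miss the very lesion APE1 repairs. Since this is a supporting experiment, I would keep the design and narrow the claim to: “Apex1-deficient cells expanded less, with no detectable increase in γH2A.X among viable donor cells on day seven.” I would add that this does not exclude accumulation of abasic sites.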